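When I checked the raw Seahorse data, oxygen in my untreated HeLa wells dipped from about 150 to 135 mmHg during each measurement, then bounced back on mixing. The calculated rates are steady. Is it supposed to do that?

Yes, that sawtooth is exactly what you should see. During each measurement, the probes lower to enclose a few microliters of medium above the cells, which draw down the oxygen in it. The slope of that decline is used to calculate OCR. When the probes lift and mix, oxygenated medium returns and the level recovers.

Your starting value of 150 mmHg is right for air-saturated medium, and a 15 mmHg dip gives a clear signal while leaving the cells plenty of oxygen. With full recovery and steady rates, there is no reason to change your seeding density or timings.

If you go on to add FCCP, the dips will deepen, so check three things in those cycles:

1. Oxygen should stay well clear of depletion. A low point around 100 mmHg is comfortable, but if it plunges and flattens, seed fewer cells or shorten the measurement.
2. The level should return close to its starting value between readings. If it steps progressively downward, add a minute of mixing or waiting.
3. Background wells should remain nearly flat, because an odd one affects the correction for the whole plate.

For the untreated wells you describe, you can use the rates as they are.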